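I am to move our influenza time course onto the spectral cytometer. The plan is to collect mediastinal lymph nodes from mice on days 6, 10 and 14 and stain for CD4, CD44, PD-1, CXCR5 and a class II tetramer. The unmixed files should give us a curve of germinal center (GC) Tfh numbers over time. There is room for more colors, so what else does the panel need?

It needs Bcl6, plus markers for GC B cells. Whatever instrument reads them, PD-1^hi CXCR5^hi cells turn up in these nodes before GCs do, carrying intermediate Bcl6, far short of that gate's eventual level. Surface markers alone would start my curve too soon. Labs differ on this early mismatch, so I'll compare days 6 and 14 in our mice.

I'll hold settings and boundaries constant and split tetramer-positive CD44^hi cells into CXCR5-negative, intermediate and high gates. I want Bcl6 mean fluorescence intensity (MFI) for each and for naive cells, since percent positive can conceal a difference in level. Then I'll calculate (high − naive) / (intermediate − naive), where about 1 means merely intermediate Bcl6. Raw MFIs go alongside, because the denominator can move and no cutoff is validated. Spare nodes will be sectioned for GL7+ IgD-negative areas.

If the high gate stays empty until GCs exist, our usual gating stands. If it fills early with peak-level Bcl6, I'll date GC-Tfh cells from B cell counts and sections. If it fills early with intermediate Bcl6, those cells get their own curve, staged by intensity and GC evidence.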